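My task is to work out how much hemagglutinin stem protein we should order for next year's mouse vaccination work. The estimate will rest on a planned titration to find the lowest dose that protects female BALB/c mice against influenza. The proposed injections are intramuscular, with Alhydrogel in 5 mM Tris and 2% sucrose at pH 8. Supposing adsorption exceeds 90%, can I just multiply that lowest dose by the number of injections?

I could badly overorder that way. This vaccine raises less antibody and protects less well without NaCl than with 140 mM, even at equal pH and over 90% binding. Roughly tenfold more antigen may still not close the gap.

My report can safely say, "Salt improves protection, so the dose estimate applies only to the specified buffer." Saying that salt works by correcting tonicity would pass off a conjecture as a finding.

I will run the titration with 140 mM NaCl in the final mixture and base the order on the lowest dose that protects those mice.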